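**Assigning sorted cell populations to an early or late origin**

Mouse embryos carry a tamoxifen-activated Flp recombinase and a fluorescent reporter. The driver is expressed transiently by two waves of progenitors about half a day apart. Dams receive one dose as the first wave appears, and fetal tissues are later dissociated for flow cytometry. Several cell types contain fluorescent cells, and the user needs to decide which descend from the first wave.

Run a series of progressively later doses and look for the populations that lose fluorescence first. A single early dose cannot settle the order, because drug activity can outlast the gap between waves. If the driver also strengthens, the second wave may end up with the higher positive fraction.

1. Set up two-hour matings and count from that time. Stage spare litters anatomically, since embryos of equal age differ.

2. Stain embryos from both waves in one batch for the oestrogen receptor domain. Give them the same drug exposure, use identical imaging settings, and measure nuclear intensity. An increase predicts a late bias, although the evidence connecting level to efficiency is correlative and comes from Cre. A steady or falling driver may show no such bias.

3. Find when activity begins by checking nuclear entry and using PCR for the recombined reporter. Then dose ahead of driver expression to obtain a lower bound on its duration. With CreERT2, expect onset within a couple of hours and at least a day of activity, but measure both for Flp.

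4. Keep the amount of drug fixed and space the dosing times about four hours apart, using separate litters, until both waves have passed.

5. Harvest once all the relevant cell types can be identified. Set gates with untreated controls, then divide reporter-positive events by all live single cells in each population.

6. Compare those fractions within each fetus. A population that turns negative while another remains labelled stopped expressing the driver sooner. A low fraction at every time may simply mean poor recombination.

7. If you need to sort first-wave descendants alone, obtain a driver that the second wave never expresses and verify that the unwanted populations are negative. Very early dosing is likely to leave few cells to sort, and reducing the dose has no established selectivity.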